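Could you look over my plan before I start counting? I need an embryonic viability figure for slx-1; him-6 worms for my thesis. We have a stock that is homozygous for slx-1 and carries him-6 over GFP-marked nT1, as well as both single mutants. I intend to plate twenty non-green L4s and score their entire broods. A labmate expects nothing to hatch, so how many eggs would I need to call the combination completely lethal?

No number of eggs from that stock would establish it. These homozygotes can give no live progeny when their mothers carried nT1, although they have lost the balancer themselves. All twenty would share that history, so more counting cannot expose the bias.

Build slx-1/hT2; him-6 with GFP-marked hT2, using mutations outcrossed at least four times. Freeze it early, since him-6 destabilizes the genome. Pick non-green L4s directly from green mothers and calculate eggs hatched divided by eggs laid. Use only this generation, as later ones fluctuate.

Expect roughly one egg in five or six to hatch. Compare your value with the product of the single-mutant viabilities, which should be a little over a third. That shortfall would mean a synthetic reduction with some survival.

Separately, propagate the homozygotes without a balancer for several generations, genotype the survivors, and repeat with a second allele. The stock effect is unexplained, direct evidence is limited, and genetic background may contribute, so score your nT1 stock alongside. If they disagree, report both and favor the result those checks support.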